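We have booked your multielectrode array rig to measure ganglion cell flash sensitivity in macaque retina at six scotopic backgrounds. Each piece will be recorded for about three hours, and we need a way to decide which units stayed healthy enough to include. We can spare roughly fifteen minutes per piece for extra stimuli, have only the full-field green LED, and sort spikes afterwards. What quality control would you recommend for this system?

I'd repeat a short reference flash series on a dim background, near 0.05 R*/rod/s, and judge each unit against its own starting response. Darkness is a poor reference because On parasol cells' weak responses are suppressed there by an amount that depends on light history, which can hide rundown or make healthy units fail. This is less certain for other types, so check that their reference responses are repeatable and linear for weak flashes.

1. Collect any dark responses before the first background. Then, once responses have settled on the reference, choose three strengths of 10 ms flash giving roughly quarter, half and near maximal responses. Try 0.002, 0.01 and 0.05 R*/rod, adjusting from the live multiunit activity, then keep them fixed.
2. Record 20 seconds of maintained firing, then 20 flashes per strength, 1.5 seconds apart. Running this initially and after each background takes about 13 minutes. Subtract preflash firing, which settles more slowly than gain.
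3. Run backgrounds from dim to bright, allowing a few minutes after the brighter ones for reference responses to plateau. If that comes out of your fifteen minutes, check only at the start, middle and end.
4. Sort everything together, requiring a continuously trackable waveform and under about 1% of intervals below 1.5 ms.
5. Fix inclusion limits beforehand. I'd start with sensitivity within 30% of baseline and time to peak within 15%, then check that stricter limits give the same result.

Spike counts falling with spike amplitude suggest sorting losses, whereas weaker, slower responses with stable waveforms suggest rundown. If most units decline together, discard that piece's data after its last good check.

Also compare starting sensitivity across pieces within each cell type, since a bleached piece can be perfectly stable.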